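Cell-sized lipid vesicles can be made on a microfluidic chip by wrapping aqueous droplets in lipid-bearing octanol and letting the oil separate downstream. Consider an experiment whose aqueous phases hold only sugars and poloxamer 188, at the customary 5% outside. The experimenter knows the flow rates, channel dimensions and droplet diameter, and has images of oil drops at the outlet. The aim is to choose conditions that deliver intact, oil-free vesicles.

A usable vesicle requires two events, so yield = P(oil separates) × P(membrane survives, given separation). Detached oil also follows rupture and cannot reveal the second factor. Measuring survival requires a pilot batch with labeled membranes and trapped dye.

Survival comes first because it can approach zero. When glycerol is absent, 5% poloxamer can tear the forming membrane, possibly through interfacial tension gradients. Yet some laboratories routinely obtain intact vesicles, and the discrepancy remains unresolved. Hence, move to 0.1% w/v outside and 0.02% inside only if the pilot spills its dye.

Lingering caps then implicate the first factor. In salt-free media, slow, confined travel favors separation. For droplet diameter d, choose channel height h ≈ d/1.2. Mean speed is Q/(wh), for total flow Q and width w, so set Q ≈ wh × 1 mm/s. Thirty seconds of residence then requires 30 mm of channel. Extra lipid or negative charge also helps, and centrifuging for one minute at 2,000 × g is the fallback.

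These values are empirical and derive from one apparatus, so confirm them with another pilot.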